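Dear colleague,

When did you last examine the number you divide by?

Cell biologists often express the phosphorylated form of the kinase AKT relative to total AKT. Yet long exposure to certain inhibitors can lower the total, for unknown reasons. If it halves, the ratio doubles without any gain in phosphorylated protein.

Yeast geneticists score DNA repair by dividing colonies from a cut plasmid by colonies from an intact one. In mutants short of the helicase Pif1, the intact control can itself fail, probably because of telomere repeats it carries, and repair looks better than it is. Both corrections rest on a reference behaving alike in every sample. Now to your project.

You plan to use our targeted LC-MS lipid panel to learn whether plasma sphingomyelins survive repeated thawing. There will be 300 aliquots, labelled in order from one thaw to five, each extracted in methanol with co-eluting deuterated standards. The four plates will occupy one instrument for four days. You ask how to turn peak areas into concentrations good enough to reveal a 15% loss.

You too would be trusting one relationship with a reference throughout. Your denominator is the deuterated standard, and injection time takes the place of drug or genotype. If the area ratio given by a fixed concentration falls 15%, aliquots run in label order will seem damaged by thawing. A rise could conceal real damage. The geneticists can change controls, but you have no better one to choose.

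Even a lipid's exact deuterated analogue does not guarantee a steady ratio over days, particularly for sphingolipids. The cause is unknown, and I can't tell you the direction. So keep the standards, randomise thaw counts across the run, and give every plate a full calibration series and about six pooled quality controls. Fit each curve separately, weighted by 1/concentration, and convert each sample with the acceptable curve nearest in injection time. Before comparing thaw counts, plot slopes and controls against time, and confirm that the corrected controls show neither a trend nor steps.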